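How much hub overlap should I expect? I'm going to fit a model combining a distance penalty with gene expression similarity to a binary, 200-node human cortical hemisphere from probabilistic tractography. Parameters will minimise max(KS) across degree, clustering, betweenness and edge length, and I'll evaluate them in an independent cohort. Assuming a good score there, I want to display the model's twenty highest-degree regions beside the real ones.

Best answer: Overfitting would be most people's first thought, but your independent cohort will take care of detecting that. What remains is that you optimise one kind of agreement and hope to display another. Two maps can contain just the same assortment of values in quite different positions, so fitting the assortment needn't bring the maps into line, in any cohort.

Your distance penalty should get many neighbouring connections right, which helps the score. The fit has much less incentive to choose correct distant partners, and you could credit gene expression with explaining an architecture that it hasn't reproduced.

Expect poor overlap. Models fitted this way typically capture half or more of the short edges but under a tenth of the long ones, with degree correlations below about 0.2. Real people resemble one another at roughly 0.7 at this resolution.

The trouble is that max(KS) is more sensitive to short edges being relocated than to long ones, at matched lengths, probably because short edges form so many triangles. Hub positions have the opposite sensitivity. Read your score as mainly a short-range result, and put long-range evidence into the figure: the degree rank correlation, and the proportion of real edges recovered below 30 mm, from 30 to 90 mm, and above 90 mm. Also check, within 10 mm distance windows, whether the rule's most probable long edges exist more often than that window's connection density predicts. If they don't, change the rule.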